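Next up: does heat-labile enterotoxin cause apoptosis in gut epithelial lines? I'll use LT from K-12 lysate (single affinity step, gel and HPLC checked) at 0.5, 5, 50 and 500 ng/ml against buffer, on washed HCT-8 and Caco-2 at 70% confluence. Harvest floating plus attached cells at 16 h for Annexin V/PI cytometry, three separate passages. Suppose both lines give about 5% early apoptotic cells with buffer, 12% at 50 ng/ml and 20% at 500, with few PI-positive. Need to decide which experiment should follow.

Annexin V/PI cytometry was developed on suspension cells such as lymphocytes. It relies on single cells reaching the instrument with undamaged membranes, and on dying cells being retained. HCT-8 and Caco-2 are adherent and form junctions, so they must be dissociated, which can itself expose phosphatidylserine. However, buffer controls undergo the same handling and give only 5%, few cells admit PI, and floating cells are collected. Harvest damage would have to increase about fourfold with LT, in both lines, while barely permeabilising them. That is possible in principle but unlikely with gentle detachment.

A second concern is material carried over from the K-12 lysate, particularly lipopolysaccharide, which a protein gel and HPLC do not exclude. Even at a rough 1 to 10% of the protein mass, it would amount to only 0.5 to 5 ng/ml at the dose already giving 12% apoptosis. These intestinal lines generally respond weakly to lipopolysaccharide, and such amounts are unlikely to kill them within 16 hours. A trace protein contaminant would need to be exceptionally potent, and K-12 is an unlikely source of one. LT, by contrast, binds epithelial GM1 and acts catalytically at these concentrations.

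The likeliest reading is therefore that LT induces modest, dose-dependent apoptosis in both lines. The next experiment should confirm this independently and test caspase dependence. Treat with buffer, 50 and 500 ng/ml, with and without a pan-caspase inhibitor such as Z-VAD-FMK, and measure cleaved caspase-3 and PARP at roughly 8, 16 and 24 hours, lysing attached cells directly and including the floaters. Repeat Annexin staining at 16 hours, with a boiled LT arm as a cheap check on heat-stable contaminants. Caspase cleavage, with Annexin staining reduced by the inhibitor and absent after boiling, would justify moving on to the pathway involved.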